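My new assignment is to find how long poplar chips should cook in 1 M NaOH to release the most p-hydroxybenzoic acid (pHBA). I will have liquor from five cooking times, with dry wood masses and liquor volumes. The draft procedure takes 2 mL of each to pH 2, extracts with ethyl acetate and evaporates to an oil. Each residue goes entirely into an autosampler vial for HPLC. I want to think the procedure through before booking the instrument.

Every residue ends in an autosampler vial, and that settles the choice of workup. Extraction at pH 2 with evaporation suits samples meant only for chromatography.

I would think harder if the oil were to be neutralized with ammonia and fed to bacteria. Poplar oil treated that way can carry about four ammonium ions per pHBA, and Novosphingobium can convert it poorly at high strength, perhaps because of the ammonium and perhaps because of other extracted organics. My samples will never meet a cell, so there is no conversion to protect. Low pH also serves my purpose, since it leaves pHBA uncharged and readily extracted.

Here is what I need to do.

1. I will mix each liquor and take the 2 mL aliquots in replicate, so that I can tell differences between cooking times from handling scatter.
2. I will acidify each to pH 2, checking the pH itself because the liquors may need different amounts of acid.
3. I will extract with several portions of ethyl acetate and pool the organic layers, using the same volumes throughout.
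4. I will evaporate gently, dissolve each oil in a known volume of mobile phase and filter it into its vial.
5. I will run pHBA standards, a blank and a spiked liquor carried through the procedure. These are the ordinary checks on calibration, background and recovery. I will also check that the peak is resolved and dilute anything above the calibration range.
6. I will multiply the measured concentration by the redissolved volume and any dilution factor, scale by total liquor volume over 2 mL, and divide by dry wood mass.

That gives pHBA released per gram at each cooking time, which is what I was asked for. I will keep the draft workup, book the instrument and choose the cooking time from that curve.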